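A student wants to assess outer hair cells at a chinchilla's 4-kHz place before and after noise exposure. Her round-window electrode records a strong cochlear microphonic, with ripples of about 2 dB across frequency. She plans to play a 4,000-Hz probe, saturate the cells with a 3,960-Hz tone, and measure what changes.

**Do the ripples promise a large change?**

No. Currents at the probe's peak largely cancel, so expect a difference about 18 dB below the probe-alone response. Even that produces 2-dB ripples.

**What should she do instead?**

She should suppress at 4,000 Hz, probe near 1,900 Hz, and subtract complex amplitudes at the probe frequency: probe alone minus both tones. The affected currents now add nearly in phase, leaving a residual roughly 8 dB down.

**Could she keep her probe and suppress at 8,400 Hz?**

That would test the 8,400-Hz region, because the residual reflects the suppressor's place.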